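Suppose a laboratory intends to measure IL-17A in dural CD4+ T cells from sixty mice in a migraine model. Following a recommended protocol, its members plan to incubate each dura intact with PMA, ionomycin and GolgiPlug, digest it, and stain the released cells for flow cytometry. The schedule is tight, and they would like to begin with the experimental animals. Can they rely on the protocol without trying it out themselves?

They should first compare it with digesting before stimulation, using a few matched duras. Their choice is the right one to try: it gives measurable cytokine staining in dural CD4+ T cells, and immune cell viability is substantially better than in stimulated suspensions. However, that advantage describes immune cells collectively, and the order of steps is its likely cause rather than a proven one.

Both orders are run on one day with the same reagents, counting beads and unstimulated controls. Cells shed into the stimulation medium are returned to the digested sample before staining. The comparison then turns on the absolute number of live CD4+ cells and their IL-17A signal.

A good live percentage is insufficient, since removing dead cells raises it without adding a single usable cell. Good survival is also insufficient if the staining is weaker.

The laboratory should commit its sixty mice to intact stimulation if the pilot yields more live cells and at least as much signal. A tie permits either order, and a better result from suspensions means digesting first.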